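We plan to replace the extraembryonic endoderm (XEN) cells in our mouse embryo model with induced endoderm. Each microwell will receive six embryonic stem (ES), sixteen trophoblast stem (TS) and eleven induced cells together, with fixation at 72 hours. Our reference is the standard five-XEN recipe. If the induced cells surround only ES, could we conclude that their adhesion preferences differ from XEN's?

You'd be raising the number of one contender while the partner it shares stays fixed. Whenever space is limited, that can displace another contender without any change in attraction. In cells exporting a drug through the transporter OCT1, adding a second substrate can slow export, possibly because it builds up inside and occupies the transporter's inner face.

Your endoderm and TS cells both need the ES surface. Crowding could therefore leave TS outside, and you would wrongly attribute that to induction.

Ordinary XEN can give this very picture. It binds ES more strongly than TS does, and about ten cells can enclose ES where five leave an opening. Findings vary between labs, and for induced cells this is only a suspicion. Run both endoderm types at five and eleven, holding ES and TS constant, and score ES–TS contact on days 1 and 3. Exclusion that follows dose in both would implicate number. To assess adhesion itself, compare contact angles in cell doublets after an hour.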